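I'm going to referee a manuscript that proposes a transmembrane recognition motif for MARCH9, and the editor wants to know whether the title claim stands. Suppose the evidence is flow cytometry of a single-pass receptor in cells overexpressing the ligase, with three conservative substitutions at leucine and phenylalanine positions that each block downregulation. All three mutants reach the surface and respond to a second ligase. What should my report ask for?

Normally I'd accept well-controlled resistant mutants as lost essential contacts, but a substitution can protect even when the native side chain is dispensable. That happens with an overexpressed viral ligase, so it needs checking here. I'll ask the authors to replace the whole segment with equal-length polyvaline, keeping the flanks, and compare it with wild type and one resistant mutant, with and without MARCH9. If it stays susceptible, the changed residues aren't required. Without that experiment, their title should say only that particular substitutions impair downregulation.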